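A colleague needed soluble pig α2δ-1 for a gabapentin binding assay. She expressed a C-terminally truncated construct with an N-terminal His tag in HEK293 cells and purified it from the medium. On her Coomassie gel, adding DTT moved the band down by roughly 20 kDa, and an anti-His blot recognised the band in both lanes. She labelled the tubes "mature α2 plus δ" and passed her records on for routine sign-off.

The label goes beyond the evidence. Her reading is understandable, since reduction usually slows a single chain and this drop is about right for losing δ. However, soluble α2δ-1 can make the same move while remaining mostly one chain, for reasons that are unknown. The His blot cannot help, because the N-terminus belongs to the large species whether or not cleavage has occurred.

She needs to find out whether the reduced main species still has its C-terminus and its mass.

First, she should calculate what her construct would lose if cleaved. Truncated human δ is about 11 kDa plus glycans, but she should use her own construct's boundaries.

Second, she should probe reduced and unreduced samples with an antibody that recognises pig δ, or make a C-terminally tagged version. This is the most useful change. Signal that stays in the large band after reduction marks uncleaved protein. She should stop the run early enough to retain small products, as released tagged δ runs near 25 kDa. A faint small band with a strong large one would suggest only slight processing.

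Third, she should hold portions of the assay stock overnight at 4 °C with and without 10 mM DTT, desalt them, and collect linear-mode MALDI-TOF spectra in sinapinic acid. Uncleaved material should give masses within about 0.1 kDa of each other, while cleaved material should lose the mass of δ. Glycans make comparison with the sequence mass unhelpful.

Finally, she should check that the two tests agree and repeat with denaturation if they do not, since surviving disulphides can hold cut chains together. Neither test yields an exact percentage.

Meanwhile, the record should give both gel sizes and read "probably mostly uncleaved, processing not established". That expectation rests only on soluble human and similar pig constructs. Her assay can proceed because uncleaved preparations bind gabapentin, although they may not regulate channels as the mature subunit does.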